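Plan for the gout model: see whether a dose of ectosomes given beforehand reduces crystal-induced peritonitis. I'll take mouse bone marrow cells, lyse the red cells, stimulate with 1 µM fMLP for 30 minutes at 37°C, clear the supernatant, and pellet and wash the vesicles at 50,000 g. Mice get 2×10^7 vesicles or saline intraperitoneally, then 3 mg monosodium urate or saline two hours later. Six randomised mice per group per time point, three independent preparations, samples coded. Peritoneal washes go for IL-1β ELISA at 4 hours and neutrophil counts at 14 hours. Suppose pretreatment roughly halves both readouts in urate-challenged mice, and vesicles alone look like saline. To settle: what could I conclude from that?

fMLP triggers rapid membrane shedding through formyl peptide receptors. Neutrophils are the main responders in marrow, so the washed pellet should be rich in their ectosomes. Could these differ from vesicles shed during real inflammation? Possibly, but that would matter for a claim about how gout naturally resolves. This experiment tests an administered preparation, and its effect against saline is real however it was made.

Conclusion: pretreatment with these ectosomes reduces urate-induced peritonitis, roughly halving both IL-1β at 4 hours and neutrophil recruitment at 14 hours, without causing detectable inflammation on its own at those times. Randomisation, coding and agreement across three preparations would make that a sound finding.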